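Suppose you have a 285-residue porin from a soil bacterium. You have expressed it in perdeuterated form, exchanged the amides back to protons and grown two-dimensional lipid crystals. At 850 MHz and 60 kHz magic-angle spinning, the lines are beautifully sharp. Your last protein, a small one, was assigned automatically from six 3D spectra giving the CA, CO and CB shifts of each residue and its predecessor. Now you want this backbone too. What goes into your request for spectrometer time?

Ask for those six spectra plus one complete extra pair. With the six alone, automation may assign only a quarter of a protein this large. The likely reason is that carbons are grouped solely by their shared amide peak. When amides coincide, as they will even with sharp lines, you cannot tell which CA goes with which CO, and each shift suggests several neighbors.

Record (H)CANH first, then try the longer experiments briefly. If you have enough signal, choose the 4D pair, (H)COCANH and (H)(CO)CACONH. These show the same CA and CO together, once at their own amide and once at the next. Otherwise, consider the 3D pair (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which give the preceding and following nitrogens without any carbon matching.

Either pair may roughly double automated coverage, while further spectra tend to add little. The evidence for those proportions is narrow, so rerun your assignment with subsets of the peak lists. When coverage levels off, verify every stretch in the spectra and continue by hand.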